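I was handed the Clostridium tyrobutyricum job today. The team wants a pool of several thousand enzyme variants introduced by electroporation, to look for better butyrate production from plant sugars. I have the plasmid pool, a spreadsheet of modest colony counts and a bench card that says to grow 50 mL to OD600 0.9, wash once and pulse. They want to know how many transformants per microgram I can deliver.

My first impulse is to average the spreadsheet and schedule more pulses, but every entry comes from a dense culture. I might just be repeating a poor preparation. In C. acetobutylicum, a procedure centred on much younger cells can lift yields from thousands to millions per microgram. Reports from other labs are uneven, and mine is another species, so I need to test this before promising anything.

I'll harvest at OD600 0.2–0.25 and grow 250 mL to make up the cell number. If the pellet looks small, I must use a bigger bottle next time and resist waiting. I'll wash twice in cold anaerobic buffer and finish in 250/200 = 1.25 mL.

Alongside that, I'll prepare cells at 0.5 and 0.9, keeping washes, final cell concentration, DNA and recovery time equal. Otherwise extra cells or extra divisions could fool me. I also need methylation appropriate to this host.

The figure I report will be colonies/(micrograms × fraction plated). Freezing in 10% DMSO would be convenient, but I'll test a thawed aliquot before relying on it.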